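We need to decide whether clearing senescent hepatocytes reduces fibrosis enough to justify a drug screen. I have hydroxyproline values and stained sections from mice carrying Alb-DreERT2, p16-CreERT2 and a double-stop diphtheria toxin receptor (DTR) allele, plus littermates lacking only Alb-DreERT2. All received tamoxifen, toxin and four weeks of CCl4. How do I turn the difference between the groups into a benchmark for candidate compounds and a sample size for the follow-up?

The usual approach is to subtract the group means and put that difference into a power calculation, but your difference may mix benefit with unintended injury. Alb-DreERT2 leaves hepatocytes throughout the liver behind a single stop. If it leaks, repeated toxin can cause fibrosis without Cre. Your controls escape this, so you could underestimate the benefit and abandon a worthwhile screen.

Fix the comparison first. Run triple-allele mice beside littermates carrying only Alb-DreERT2 and DTR, with the same tamoxifen, toxin and CCl4. Take the benefit as that control's mean minus the triple-allele mean. For 80% power at two-sided 5% significance, you need roughly 16 × (standard deviation ÷ expected difference)² mice per group. Allow for a drug achieving less than ablation, and state that the p16 knock-in and Cre effects are unmatched.

Meanwhile, rescore your sections by zone. CCl4 mainly injures zone 3, so fibrosis in zones 1 and 2 confined to Dre-plus-DTR carriers is suspicious. Evidence for this artifact is sparse, so also test that genotype without CCl4, with and without toxin.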